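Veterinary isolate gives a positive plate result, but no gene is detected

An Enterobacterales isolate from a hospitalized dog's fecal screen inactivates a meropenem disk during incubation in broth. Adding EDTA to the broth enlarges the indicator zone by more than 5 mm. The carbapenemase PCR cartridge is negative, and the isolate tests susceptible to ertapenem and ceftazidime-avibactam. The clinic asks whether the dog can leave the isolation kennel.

Possible causes: Two explanations fit. The assay's heavy inoculum may let a chromosomal serine β-lactamase use up the meropenem, with EDTA suppressing the cells and so appearing to block the enzyme. Alternatively, the isolate has a real metallo-β-lactamase such as IMP-27, which some cartridges miss and which can leave both tested drugs looking active. Trusting either the plate or the cartridge alone could therefore mislead the clinic.

Action: Keep the dog isolated and complete the meropenem and imipenem MICs. Repeat the incubation with an imipenem disk and an imipenem-relebactam disk in separate tubes. Treat a known serine enzyme producer and a known metalloenzyme producer identically.

Interpretation: If relebactam brings back the zone, as it should for the serine control, a serine enzyme is likely. If the zone stays absent, a metalloenzyme remains possible. Sequence unresolved isolates for IMP variants and off-panel carbapenemases before ending isolation.

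Limits: Nobody knows how often the false signal occurs, and its mechanism is inferred. Compare zones with your controls, because no follow-up cutoffs have been validated.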